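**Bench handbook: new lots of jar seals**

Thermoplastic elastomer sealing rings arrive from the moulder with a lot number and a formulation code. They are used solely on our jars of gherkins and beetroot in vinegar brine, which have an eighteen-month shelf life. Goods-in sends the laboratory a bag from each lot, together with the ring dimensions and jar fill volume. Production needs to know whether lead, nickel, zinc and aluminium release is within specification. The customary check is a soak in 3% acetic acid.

1. **Match the liquid to the food.** Elastomers that may touch dairy or alcoholic products also need 50% ethanol, which can extract much more lead or nickel than acid. These rings meet only vinegar brine, an acidic, aqueous food, so the customary acid soak is sufficient.

2. **Cut replicate pieces and measure their area.** Include the cut edges, because they release metals too.

3. **Immerse each piece in its own polypropylene tube.** Add 2 mL of 3% acetic acid per cm². A fixed ratio makes lots comparable and allows scaling to the jar.

4. **Start acid blanks at the same time.** Take them through incubation and preparation to reveal contamination and set quantification limits.

5. **Incubate for ten days at 40 °C.** The rings are in prolonged contact, and a 24-hour result cannot be extrapolated to cover that.

6. **Blot and weigh the pieces on days zero, one and ten.** A large gain followed by a fall suggests degradation. Analyse the liquid even if the weight is steady, since metals can escape without swelling.

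7. **Add ruthenium to the recovered liquid, then dilute tenfold with 3.5% nitric acid.** Measure by ICP-MS. Adding the internal standard first lets you correct dilution errors.

8. **Compare each element with its specification.** To estimate the level in a jar, multiply the measured concentration by the ring's exposed area per mL of contents and divide by 0.5 cm²/mL, the test ratio. Repeat borderline results, because pieces vary.

9. **Release passing lots for the pickle jars.** Write "acidic, aqueous foods" on the record so that its scope is clear. No further simulant is needed.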